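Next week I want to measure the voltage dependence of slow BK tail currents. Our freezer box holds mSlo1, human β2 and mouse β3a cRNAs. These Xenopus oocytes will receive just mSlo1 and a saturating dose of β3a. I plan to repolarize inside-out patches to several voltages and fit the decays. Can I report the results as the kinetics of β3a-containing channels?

Yes. Mouse β3a falls below its injected share in oocytes when human β2 is coexpressed and competes for the same sites. That experiment calls for extra β3a and a fitted effective ratio. Your oocytes receive β3a as their only β subunit, and a saturating dose fills nearly all four sites per channel, so no ratio correction is needed.

Keep calcium and the activating pulse constant, step to each repolarization voltage, and fit the tail decays. Plot the time constants against voltage and report them as mSlo1 plus β3a kinetics.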